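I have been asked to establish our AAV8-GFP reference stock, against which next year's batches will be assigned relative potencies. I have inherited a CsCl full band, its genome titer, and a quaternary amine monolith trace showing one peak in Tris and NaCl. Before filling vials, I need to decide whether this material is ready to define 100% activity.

My reference could contain weaker full capsids, which would flatter future batches. Particles with their VP1 N-terminus exposed survive CsCl banding and mostly hide under the main peak when magnesium is absent. That exposure distinguishes them far more than their slight extra deamidation.

I'll repeat the gradient with 10 mM MgCl₂ in both buffers and vial only the main full peak, leaving out the later one. I can't assume 2 mM resolves AAV8. Since the potency penalty is only tentatively established, I'll also test both fractions at several equal genome doses.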